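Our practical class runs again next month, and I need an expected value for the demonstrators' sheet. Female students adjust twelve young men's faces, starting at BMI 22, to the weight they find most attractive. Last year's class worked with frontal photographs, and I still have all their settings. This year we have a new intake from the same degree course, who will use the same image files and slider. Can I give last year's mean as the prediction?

Yes, use last year's mean. Carrying an optimum forward goes wrong when the stimulus format changes. For example, replacing frontal photographs with 3D heads seen from the front and in half-profile can raise it by about one and a half BMI units. Your students will see the very same photographs, and a fresh group of similar raters should barely shift the result.

Average each previous student's settings, put the group mean and spread on the sheet, and run the practical as before. No correction is needed.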